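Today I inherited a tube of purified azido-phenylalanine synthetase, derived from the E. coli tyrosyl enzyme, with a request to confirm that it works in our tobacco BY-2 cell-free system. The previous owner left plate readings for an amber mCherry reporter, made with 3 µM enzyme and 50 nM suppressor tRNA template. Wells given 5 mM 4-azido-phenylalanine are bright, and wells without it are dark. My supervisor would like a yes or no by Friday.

Most people would point to the bright and dark wells and say yes. But a tube of denatured protein could give that pattern, because BY-2 lysate can support suppression with this azide unaided, probably through its own synthetases charging the tRNA. The evidence for that is limited to fluorescence, so I need to measure the effect in our extract.

The deciding reaction keeps the azide and tRNA template and omits only the enzyme. I will run it (H) in replicate alongside the complete mix (C), an analogue-free mix, mCherry without the amber codon (R) and a template-free blank. After blank subtraction, (C − H)/R gives the gain from adding enzyme.

My answer is yes only if C reproducibly exceeds H. A tie could mean either an inactive enzyme or one masked by the host. If both sit near R, I will lower the azide or tRNA template and titrate the enzyme from zero. I can also cross-check with O-propargyl-tyrosine, if this variant accepts it, using its own omission controls. Click labeling would not settle the matter, since the azide reacts whichever enzyme loaded it.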